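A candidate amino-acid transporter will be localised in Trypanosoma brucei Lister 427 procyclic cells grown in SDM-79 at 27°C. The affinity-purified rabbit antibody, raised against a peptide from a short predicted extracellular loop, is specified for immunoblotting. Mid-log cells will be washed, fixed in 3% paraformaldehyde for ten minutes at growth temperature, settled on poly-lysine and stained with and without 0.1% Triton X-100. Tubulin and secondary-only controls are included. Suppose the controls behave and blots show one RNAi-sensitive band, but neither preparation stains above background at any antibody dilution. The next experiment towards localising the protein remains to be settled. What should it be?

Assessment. A single RNAi-sensitive band establishes that the protein is expressed in these cells and that the antibody recognises it after denaturation. The blot, however, presents an unfolded chain stripped of its neighbours, whereas fixed cells present a short loop constrained between membrane helices, possibly modified by formaldehyde and, if at the surface, lying beneath the procyclin coat. Absent staining therefore says little about location.

Inadequate permeabilisation is an unlikely explanation, since tubulin staining shows that antibodies enter the Triton-treated cells. Extraction of the transporter by detergent could account for that preparation, but would not explain a surface protein remaining invisible without Triton. Antibody concentration has already been explored. Low abundance remains possible, because a lane pools millions of cells, but this too favours a more sensitive means of detection over further titration.

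The explanation that best covers both preparations is an epitope unavailable in the fixed protein. Methanol fixation or antigen retrieval might expose it, but there is no evidence that this reagent works in cells under any condition, and harsher treatment risks disturbing the membranes that need to be distinguished. A tag avoids dependence on the loop altogether. Its main risk is altered expression or trafficking. Insertion at the endogenous locus limits overexpression, and an amino-terminal fusion retains the 3′ untranslated region, which governs much of trypanosome gene regulation. That terminus is also usually cytoplasmic in this class of transporter, away from the coat.

The next experiment will therefore be endogenous amino-terminal tagging with mNeonGreen, followed by live imaging with a DNA stain to place the signal relative to the nucleus and kinetoplast. The existing antibody will be used on a blot to confirm an intact fusion at roughly native abundance, and a carboxy-terminal fusion will be made in parallel, since agreement between the two would argue against mistargeting. This is considerably more likely to yield a location than further work on staining, although a faint signal remains a risk.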